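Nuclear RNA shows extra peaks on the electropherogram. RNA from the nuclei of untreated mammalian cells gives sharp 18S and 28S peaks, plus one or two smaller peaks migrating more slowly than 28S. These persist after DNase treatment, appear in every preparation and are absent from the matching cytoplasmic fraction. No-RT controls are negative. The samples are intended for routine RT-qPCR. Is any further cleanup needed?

No further cleanup is needed. The extra peaks are almost certainly ribosomal RNA precursors, most likely 32S and the larger 45S/47S pre-rRNA. These are abundant in the nucleolus and are processed before export, so their presence in the nuclear fraction and absence from the cytoplasm are expected. Their persistence after DNase and the negative no-RT controls argue against genomic DNA, while the sharp peaks indicate intact RNA.

The instrument may flag the trace or report a misleading RIN, because the algorithm expects a whole-cell profile. Check that it has assigned 18S and 28S correctly, and judge quality by peak sharpness and the absence of a low molecular weight smear.

Proceed with reverse transcription as usual, typically with 100 ng to 1 µg of RNA in a 20 µl reaction. Random primers are the better choice if the targets include unspliced or nonpolyadenylated RNA. Diluting the cDNA five- to tenfold suits most targets. Use exon junction primers for spliced transcripts and intronic primers for precursors, and keep the no-RT controls, particularly for assays that could also amplify DNA.

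For comparisons between nuclear samples, choose reference transcripts that are stable in that fraction. For nuclear versus cytoplasmic distribution, compare equal cell equivalents or correct for the proportion of each fraction used, because equal RNA masses overrepresent the nucleus. MALAT1 or NEAT1 and spliced GAPDH are convenient nuclear and cytoplasmic markers, respectively.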